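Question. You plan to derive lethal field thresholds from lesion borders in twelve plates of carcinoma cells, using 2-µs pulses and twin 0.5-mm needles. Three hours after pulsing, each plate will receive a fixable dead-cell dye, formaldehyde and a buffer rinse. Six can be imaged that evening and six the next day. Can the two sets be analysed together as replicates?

Model answer. Unequal waits matter when a population keeps turning over, because replacement hides the initial effect. In stem cell screens, cells carrying potent differentiation factors are outgrown within days, and strong hits vanish.

A living monolayer can similarly narrow its lesion by the next day, probably by shedding dead cells and repopulating, which inflates the threshold. Labs disagree on this, so delays in live culture need checking. These plates, however, are all fixed within the recommended 2–4 hours, and fixed cells neither migrate nor divide. The pulses are also far below the roughly 100 µs at which gas warrants a wider cathode.

Both sets therefore record the three-hour border. Image them as scheduled, multiply the voltage by the simulated field per volt at each anode border, and analyse them together.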